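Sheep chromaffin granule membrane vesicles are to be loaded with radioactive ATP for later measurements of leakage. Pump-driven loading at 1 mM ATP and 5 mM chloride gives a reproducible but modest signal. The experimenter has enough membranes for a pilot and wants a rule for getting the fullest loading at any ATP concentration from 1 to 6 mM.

Let A denote ATP and C denote chloride. Retained label, converted to moles, is S(A,C) = U(A,C) + B(A,C), where U is pump-driven uptake and B is background. A matched bafilomycin blank supplies B, so subtraction gives U.

Keeping the old buffer assumes that U = f(A) × g(C). If so, changing ATP would rescale the chloride curve without moving its maximum. In fact, the maximum moves upward roughly linearly with ATP, so the best chloride is C* = a + bA.

Two measured peaks then give b = (C*₂ − C*₁)/(A₂ − A₁) and a = C*₁ − bA₁. Find them by titrating chloride from 0 to 100 mM at 1 and 6 mM ATP. Because the linear rule rests on bovine material, check it at 3 mM before interpolating for sheep.

Writing U as proportional to membrane potential cannot replace this calibration, since far above C* uptake approaches zero while most of the potential persists. Sulfate, phosphate and phosphoenolpyruvate lower U as well, so use acetate salts and regenerate ATP with creatine phosphate and creatine kinase.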